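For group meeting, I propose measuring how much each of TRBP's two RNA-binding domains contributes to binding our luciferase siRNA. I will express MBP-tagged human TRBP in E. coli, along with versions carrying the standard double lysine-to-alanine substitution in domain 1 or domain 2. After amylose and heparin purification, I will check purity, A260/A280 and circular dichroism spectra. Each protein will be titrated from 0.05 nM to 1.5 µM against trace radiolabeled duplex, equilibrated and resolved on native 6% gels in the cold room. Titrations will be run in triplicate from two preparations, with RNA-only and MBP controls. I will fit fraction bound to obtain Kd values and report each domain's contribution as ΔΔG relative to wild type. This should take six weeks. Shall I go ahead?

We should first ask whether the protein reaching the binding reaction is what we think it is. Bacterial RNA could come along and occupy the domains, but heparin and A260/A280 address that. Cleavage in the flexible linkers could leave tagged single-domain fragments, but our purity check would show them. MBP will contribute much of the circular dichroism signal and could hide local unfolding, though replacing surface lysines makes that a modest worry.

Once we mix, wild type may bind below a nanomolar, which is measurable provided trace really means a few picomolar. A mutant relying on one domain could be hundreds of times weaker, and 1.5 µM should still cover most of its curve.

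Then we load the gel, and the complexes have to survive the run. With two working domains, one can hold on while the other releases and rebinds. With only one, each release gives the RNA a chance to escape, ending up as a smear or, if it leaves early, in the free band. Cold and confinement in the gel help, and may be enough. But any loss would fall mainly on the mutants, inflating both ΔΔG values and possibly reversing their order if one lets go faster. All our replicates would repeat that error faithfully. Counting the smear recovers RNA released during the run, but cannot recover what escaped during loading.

A solution titration of each mutant by anisotropy would test for that loss. Even with accurate Kd values, though, would we be comparing the same kind of complex? ΔΔG isolates a domain's contribution only if mutant and wild type bind with matching stoichiometry, and fraction bound does not tell us that.

Nothing in our design predicts a mismatch. It has been observed experimentally with tagged TRBP in vitro that either lysine mutant can bind siRNA as a larger multimer, growing with protein concentration while still giving one band. The evidence is limited, the cause is unproven, and the apparent affinity could be biased either way.

So we go ahead, but first size each protein's RNA complex by gel filtration at three or more concentrations spanning its binding transition, with protein alone and RNA alone for reference. A mutant complex that is larger than wild type's, or keeps growing, would suggest multimers. We report ΔΔG as a contribution only where stoichiometries match, and otherwise give apparent Kd values alongside sizes.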